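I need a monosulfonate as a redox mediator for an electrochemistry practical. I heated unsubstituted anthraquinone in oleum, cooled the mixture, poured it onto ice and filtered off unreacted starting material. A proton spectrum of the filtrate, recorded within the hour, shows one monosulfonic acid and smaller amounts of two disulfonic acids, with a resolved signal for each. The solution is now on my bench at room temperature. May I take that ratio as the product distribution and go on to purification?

Yes, you can use that ratio and purify now.

An early spectrum can mislead when the ring is strongly activated. Hydroxyl-rich emodin, for instance, loses its extra sulfonic acid groups within about three hours when its crude is stirred in acetonitrile/hexane at room temperature. Your substrate, however, is unsubstituted anthraquinone. It has no donating groups, and its carbonyls deactivate both outer rings. Such sulfonic acids generally need hot aqueous acid to desulfonate, so leaving yours to stand will not improve the mixture.

1. Make sure the spectrum is quantitative, with a flat baseline and a relaxation delay of at least five times the longest T₁.
2. Assign the number of protons, n, behind each resolved integral, I. Take care with symmetrical disulfonic acids, in which one signal represents two equivalent protons.
3. Work out xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ). This gives the distribution among the dissolved products. Wash, dry and weigh the recovered anthraquinone to estimate conversion separately.
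4. Add sodium chloride to the filtrate in portions and cool it. The sodium monosulfonate is less soluble than the disulfonate salts and should separate first.
5. Collect the solid, rinse it with a little cold water and recrystallize it from water. Keep the mother liquor until you have checked how much product it holds.
6. Confirm that the purified salt shows seven aromatic protons and an anion near m/z 287, and that the disulfonate signals are absent. Recrystallize again if they remain, since these compounds are also redox active.

The disulfonated fraction is a real loss of yield here. If it is larger than you can accept, shorten the heating or use less sulfur trioxide next time, and recycle the additional unreacted anthraquinone.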